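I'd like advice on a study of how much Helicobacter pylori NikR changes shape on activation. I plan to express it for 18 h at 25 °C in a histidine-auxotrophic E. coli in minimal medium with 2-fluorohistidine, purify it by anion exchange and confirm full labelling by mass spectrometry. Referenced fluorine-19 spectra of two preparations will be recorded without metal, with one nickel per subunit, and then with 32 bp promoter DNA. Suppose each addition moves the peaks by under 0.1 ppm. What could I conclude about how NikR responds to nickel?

You could conclude very little about natural NikR, because the labelled protein may never have been activated.

A fluorine atom is often a harmless addition, even near a domain interface, but here it sits on the metal ligands themselves. NikR's square-planar nickel site uses three histidines and a cysteine. Fluorine at position 2 lowers the imidazole pKa from about 6 to roughly 1, making the ring a much poorer electron donor, and full labelling changes all three histidines at once. Nickel binding will probably be badly weakened, and nickel-dependent promoter binding with it. That would explain why neither addition moves the peaks. Mass spectrometry and a second preparation cannot distinguish this failure from a protein that binds with little change in shape.

I would move the label away from the ligands, for example to a single 5-fluorotryptophan. Before interpreting its spectra, compare labelled and unlabelled protein by a UV-visible nickel titration and a promoter-binding assay. Even then, shifts will report changes around the probe without measuring how far the domains move.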